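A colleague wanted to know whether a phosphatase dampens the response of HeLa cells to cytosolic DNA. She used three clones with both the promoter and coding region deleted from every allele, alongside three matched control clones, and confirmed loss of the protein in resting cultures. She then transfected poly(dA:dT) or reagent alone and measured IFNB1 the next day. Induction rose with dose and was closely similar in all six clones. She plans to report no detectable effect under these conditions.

Stimulation can restore a transcript silenced by shRNA within a day, even while its level in control cells stays flat. A negative result from a hairpin experiment therefore calls for measuring the target in the stimulated samples at harvest.

These clones, however, have no copy of the gene left to transcribe, so poly(dA:dT) cannot bring it back. Her validation in resting cultures is sufficient. She should compare induction as planned, give the difference with its confidence interval, and report no detectable effect at the doses and time tested.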